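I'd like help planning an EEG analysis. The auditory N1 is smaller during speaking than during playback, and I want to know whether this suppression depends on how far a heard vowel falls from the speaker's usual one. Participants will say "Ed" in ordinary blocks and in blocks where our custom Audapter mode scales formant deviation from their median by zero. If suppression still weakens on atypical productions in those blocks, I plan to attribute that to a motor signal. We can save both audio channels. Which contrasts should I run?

Establish what the headphones deliver before running any contrast. Gain 0 in that mode leaves around half the deviation at mid-vowel, and I suspect errors in live tracking and filtering. An effect that survives your manipulation could therefore still be auditory.

Track F1 and F2 offline in the microphone and headphone recordings over 40–60% of each vowel. Repeat over 5–30%, since the N1 is an early response and the mid-vowel figure need not apply there. Express each formant as c = 1200 × log2(F / median), using the participant's baseline median, and calculate D = sqrt(c1² + c2²) per trial. For each participant, window and block type, including gain 1, find R = mean heard D / mean produced D. Delivery varies and occasionally there is no reduction, so preregister the exclusion of anyone with R of 1 or more at gain 0.

Then compare the slope of suppression against produced deviation between block types, reporting R alongside it. If the slopes are indistinguishable, write that the measured reduction had no detectable effect, and leave the motor attribution out.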